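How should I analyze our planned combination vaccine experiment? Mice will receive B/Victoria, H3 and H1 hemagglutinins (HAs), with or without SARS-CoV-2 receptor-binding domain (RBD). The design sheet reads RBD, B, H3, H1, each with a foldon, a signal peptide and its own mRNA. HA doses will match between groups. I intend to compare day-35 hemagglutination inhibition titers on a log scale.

Adding a component ahead of others raises the question of whether they are physically joined. Within one protein chain, a newcomer can impair what follows, possibly by occupying an end needed for folding. In mice, RBD fused ahead of B HA lowers B titers and can lower neighboring H3, despite foldons and long linkers. That is why fusions should start with B HA and take additions at the C-terminus.

Your antigens, though, are translated from separate messages. Nothing precedes B HA except its own signal peptide, and the order on the sheet has no physical meaning.

Go ahead with your analysis. For each strain, take the mean log2 titer with RBD and subtract the mean without it. Call that difference d, and report 2^d as the geometric mean titer ratio, transforming the confidence limits the same way.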